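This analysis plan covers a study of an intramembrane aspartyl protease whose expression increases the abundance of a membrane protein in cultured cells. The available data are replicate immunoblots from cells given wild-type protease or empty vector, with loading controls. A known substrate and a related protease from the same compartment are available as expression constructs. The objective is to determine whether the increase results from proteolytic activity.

The target rises in the presence of an enzyme that cuts proteins, which makes protection of an uncleaved partner a serious possibility. Such binding can depend on the catalytic aspartates themselves. Both aspartate mutants could therefore abolish the increase without cleavage being involved, so the primary comparison will use an inactive mutant that preserves both residues.

1. We will screen PAL-motif substitutions and select one with normal expression and localization but undetectable cleavage.

2. The target will be co-expressed with vector, wild type, each aspartate mutant, the PAL mutant and a cleavage-competent mutant altered near an aspartate to control for local disturbance. All constructs will be assayed on the known substrate.

3. The primary outcome will be R = (mutant − vector)/(wild type − vector), calculated from normalized target levels and reported with uncertainty across independent replicates. Nonsignificance will not be treated as equivalence.

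4. Binding will be quantified by co-immunoprecipitation and corrected for target recovery. The related protease will serve as the specificity control.

5. An R near one for any inactive mutant will indicate that proteolysis is not required. Retention by the PAL mutant, combined with loss of effect and binding in the aspartate mutants, will favor protective active-site binding. Loss of effect with preserved binding in all inactive mutants will favor proteolysis. Loss of both throughout will be reported as unresolved. Without a suitable PAL mutant, we will claim at most that the aspartates are required.

6. Occupancy will be assessed by testing whether the target blocks substrate cleavage by this protease but not its relative. Claims of stabilization will require mRNA measurements and, where feasible, turnover assays.

7. Endogenous target will be measured after protease knockout, and endogenous substrates after target knockout, because inhibition during overexpression may lack physiological importance.

Support for this design is limited to one protease-partner pair, with active-site binding inferred without a structure. Binding by the PAL mutant must therefore be verified here.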